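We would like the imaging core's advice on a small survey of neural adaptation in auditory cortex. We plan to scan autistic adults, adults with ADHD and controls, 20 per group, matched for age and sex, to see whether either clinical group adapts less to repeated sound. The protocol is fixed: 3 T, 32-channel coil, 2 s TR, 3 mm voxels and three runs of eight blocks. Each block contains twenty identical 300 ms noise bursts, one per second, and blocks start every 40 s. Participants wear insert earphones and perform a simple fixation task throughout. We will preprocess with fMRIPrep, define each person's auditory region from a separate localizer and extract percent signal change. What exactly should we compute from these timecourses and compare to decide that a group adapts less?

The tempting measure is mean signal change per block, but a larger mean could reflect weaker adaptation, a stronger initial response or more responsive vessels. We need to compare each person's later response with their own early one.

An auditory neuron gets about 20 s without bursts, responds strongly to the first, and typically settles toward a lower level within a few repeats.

What would we record if that neuron did not adapt at all? Each burst produces a BOLD response that peaks near 5 s and later dips below baseline. Early in the block we sum mostly positive lobes, whereas later responses sit on the dips left by earlier bursts. Twenty identical neural responses can therefore give a peak followed by a lower plateau. A group with shallower dips would seem to adapt less, and dividing by the early response would not help. We cannot predict whether our groups differ this way, but the dip is exposed once the sound stops.

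We should average each person's 24 blocks relative to the 4 s before onset, checking that the signal has leveled off by then. We take means at 4 to 6 s for the transient, 12 to 20 s for the plateau and 26 to 30 s for the undershoot. We compare all three across groups, then regress plateau on group, transient and undershoot, with Holm correction for the two contrasts against controls.

A higher plateau supports reduced adaptation if it survives that adjustment, with confidence intervals showing comparable transients. If it disappears, we cannot claim that the group adapts less, although adjustment could also remove a real effect that shares a cause with the undershoot.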